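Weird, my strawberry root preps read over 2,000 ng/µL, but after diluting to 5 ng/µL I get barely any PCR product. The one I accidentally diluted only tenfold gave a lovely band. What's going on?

Your preps almost certainly contain much less DNA than the reading says, so you're diluting the template too far. Going from 2,000 to 5 ng/µL is a 400-fold dilution. If the true concentration is 20 ng/µL, that leaves only 0.05 ng/µL, while your lucky tenfold dilution has 2 ng/µL. Inhibition is unlikely to be the problem, since the stronger template worked better.

Assuming that's an absorbance reading, the usual culprit is RNA, especially without an RNase step. Strawberry roots also carry plenty of phenolics that absorb at 260 nm. A 260/280 around 2.0 or higher hints at RNA, while a brown tint or low 260/230 suggests phenolics or other carryover. Even very poor ratios are no reason to replace a prep that gives your band, since compounds that absorb UV don't necessarily inhibit PCR at working dilution.

For the next run, dilute everything tenfold and use the volume that worked. Try 1:5, 1:20 and 1:50 on any that fail, as the preps will differ in both DNA and inhibitors.

If you need matched inputs, measure with a double-stranded DNA dye assay such as Qubit, or compare the genomic band with a known standard on a gel, where RNA shows as a bright smear low down. You can remove it with RNase A at 100 µg/mL for 30 minutes at 37 °C, but clean up before measuring absorbance again, because digested RNA still absorbs. For routine PCR, you can skip all that.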